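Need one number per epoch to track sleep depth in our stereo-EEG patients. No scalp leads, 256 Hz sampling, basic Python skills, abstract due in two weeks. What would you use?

I'd use log delta power (0.5 to 4 Hz) in each 30 s epoch, taking the median across clean cortical channels. It is the standard measure of NREM depth, works well intracranially and takes little code.

Load the data with MNE and make bipolar pairs from neighboring contacts. Keep neocortical gray matter, ideally frontal, and drop channels in the seizure onset zone, in lesions or with frequent spikes, since spikes and pathological slowing inflate delta. For each epoch, run scipy.signal.welch with fs=256 and nperseg=1024, sum the bins from 0.5 to 4 Hz and take log10. Subtract each channel's whole-night median to remove amplitude differences between contacts, then take the median across channels. Exclude artifacts, seizures and postictal periods.

Plot one night beside its spectrogram before running everyone. You should see delta rise and fall roughly every 90 minutes, usually with the largest peaks early, although hospital sleep is often fragmented. Isolated jumps are usually artifacts or spike bursts, so check those traces.

The main limitation is that wake and REM both have low delta. Call it an index of NREM slow-wave activity in the abstract, and compare changes within patients. If signal amplitude drifts overnight, use delta as a fraction of 0.5 to 30 Hz power instead. If you need actual stage labels, SleepSEEG was built for scoring without scalp leads, though it is a MATLAB tool. The spectral exponent can help separate REM from wake, but its fitting choices make it a job for after the deadline.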